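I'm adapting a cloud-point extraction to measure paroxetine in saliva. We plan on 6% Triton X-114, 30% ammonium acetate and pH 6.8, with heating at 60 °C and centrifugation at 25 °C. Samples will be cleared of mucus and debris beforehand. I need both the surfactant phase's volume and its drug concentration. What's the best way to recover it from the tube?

Mucus is what people usually fear with saliva, but your clearing step deals with that.

Think instead about how you'll decide what counts as extract, since both your numbers assume that the collected material is all one thing. A measurement that can't tell its target from the surroundings adds them together. Cell biologists face this when they stain unpolymerized actin with DNase I: the probe also binds mitochondria and filament ends, so the brightness overstates the free actin.

A volume reading is just as undiscriminating. Any brine kept with your surfactant would raise the apparent volume and lower the drug concentration, and a good extraction could look mediocre.

There's a specific reason to suspect this. In plasma, 20–30% ammonium acetate can put the surfactant phase between two aqueous layers. Skimming the top then misses the extract, while decanting keeps the lower layer with it. I can't promise that saliva does the same, so run one tube under your exact conditions and find the viscous phase. If it's the bottom of two layers, decanting is enough. If it's the middle of three, decant, slide a microsyringe to the floor of the tube, and slowly remove the lower liquid. Then measure the extract and dilute it with ethanol.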